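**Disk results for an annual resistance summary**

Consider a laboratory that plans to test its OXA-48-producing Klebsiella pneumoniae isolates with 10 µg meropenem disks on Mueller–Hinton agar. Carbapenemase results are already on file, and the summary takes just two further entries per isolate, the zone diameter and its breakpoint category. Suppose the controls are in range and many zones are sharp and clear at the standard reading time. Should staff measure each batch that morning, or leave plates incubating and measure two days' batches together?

Each batch should be measured that morning. Disk breakpoints are calibrated to a fixed incubation period, and a diameter taken a day later cannot be interpreted against them.

Longer incubation does have a place with these organisms when the question is heteroresistance. An OXA-48-like producer can develop in-zone colonies by 40 hours where none were visible at 20, so a screen for that property cannot be closed on a clear overnight plate. The summary described here collects only diameters and categories. It makes no statement about resistant subpopulations, and colonies arising on a second day would alter neither entry.

The ordinary procedure therefore applies. The reader verifies the control diameters, checks that each lawn is even and confluent, and measures the zone to the nearest millimetre. Any colonies already within a zone are handled under the laboratory's usual reading standard. The diameter is then converted to a category with the current breakpoint table, and the carbapenemase result stays on record whatever that category is.

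The laboratory should enter its results on the day of the standard reading and discard the plates as usual.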